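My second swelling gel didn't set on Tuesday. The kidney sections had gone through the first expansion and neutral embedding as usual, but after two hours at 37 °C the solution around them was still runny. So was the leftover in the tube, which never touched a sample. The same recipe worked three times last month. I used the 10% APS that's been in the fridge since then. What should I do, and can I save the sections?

The old APS is the likely culprit, since it decays in solution and the leftover failed too. Make it fresh and test a small, full, capped tube of your mix at 37 °C. If that stays liquid, replace the TEMED, then remake the monomer solution, checking the crosslinker went in.

The sections are probably fine, because the neutral gel holds them, provided they haven't dried out. Wash out the failed mix with several changes of water and keep them cold. Once your test sets, soak one in two or three changes of fresh activated solution on ice and recast it, sealed against air. Hold off on any cleavage step until the new gel is firm, and do the rest once that one expands properly.

Freezing single-use APS aliquots should prevent a repeat.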